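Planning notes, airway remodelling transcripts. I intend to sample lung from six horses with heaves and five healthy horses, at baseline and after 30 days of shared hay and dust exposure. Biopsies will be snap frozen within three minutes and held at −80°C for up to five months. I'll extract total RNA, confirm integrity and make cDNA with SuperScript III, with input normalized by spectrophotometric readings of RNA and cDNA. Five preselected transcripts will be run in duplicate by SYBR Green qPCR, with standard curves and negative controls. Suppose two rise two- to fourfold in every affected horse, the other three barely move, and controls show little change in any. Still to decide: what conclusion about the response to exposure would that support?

Without a reference gene, could uneven RNA recovery or reverse transcription mimic induction? A yield difference would move all five transcripts together, yet three stay flat in the same cDNA. It would also have to favour the post-exposure sample in all six affected horses while sparing identically handled controls. Selective degradation is unlikely with rapid freezing and confirmed integrity, and five months at −80°C is harmless. Technical bias does not fit this pattern.

The result would support the conclusion that 30 days of hay and dust exposure raises these two transcripts two- to fourfold in the lungs of horses with heaves, a selective response largely absent in healthy horses.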